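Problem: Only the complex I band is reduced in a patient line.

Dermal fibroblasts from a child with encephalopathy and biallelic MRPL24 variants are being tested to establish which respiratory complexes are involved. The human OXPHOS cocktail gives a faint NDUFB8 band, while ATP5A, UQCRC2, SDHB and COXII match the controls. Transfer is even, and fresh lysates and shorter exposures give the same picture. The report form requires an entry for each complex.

Possible cause: A combined deficiency may be hidden. COXII (MT-CO2) is the cocktail's only complex IV marker, and in mitoribosomal disease it can persist while other subunits and enzyme activity decline. Being mtDNA-encoded does not make it a dependable reporter, and repeating the cocktail will not help.

Remedy: Measure respiratory chain enzyme activities and blot for nuclear-encoded COX4. Because COX4 migrates near NDUFB8, use another membrane, or a different host species and fluorescence channel. Do not normalize to COX4.

Reporting: Enter complex IV as deficient if activity is under the laboratory's reference range. Enter reduced abundance if either marker is repeatedly under the control range. Reserve "unaffected in fibroblasts" for normal activity plus several normal subunits. While a normal COXII band is all you have, enter "undetermined." That band is no evidence that the variants are benign or mild.

Caveats: Few cases are documented, and nobody knows how often COXII misleads. COX4 may also miss a defect, so run the activity assay even if both bands look normal.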